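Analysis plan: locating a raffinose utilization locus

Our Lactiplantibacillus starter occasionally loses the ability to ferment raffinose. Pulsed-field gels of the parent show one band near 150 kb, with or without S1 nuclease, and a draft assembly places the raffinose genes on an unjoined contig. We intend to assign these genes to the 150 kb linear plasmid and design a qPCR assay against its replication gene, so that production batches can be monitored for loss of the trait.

We will establish how many replicons occupy the 150 kb band before choosing a qPCR target. A large circle can stay in the untreated well and, once opened by S1, migrate with a linear plasmid of similar size. Our assay could therefore track one plasmid while the trait is lost with another.

1. We will compare equally loaded untreated and S1 lanes. A stronger band after S1 suggests overlap, but loading and copy number also affect intensity.
2. We will investigate every unjoined contig, especially those with replication genes. High coverage alone will not resolve them.
3. We will test candidate circles by PCR outward from the contig ends and sequence the junctions.
4. As the central test, we will blot both lanes, including the wells, with a unique probe for each replicon and one for the raffinose locus, all checked for cross-hybridization. A signal that moves from well to band after S1 identifies a retained circle. Another probe marking the band in both lanes then reveals a second plasmid. A negative result with another plasmid's replication gene will not exclude a divergent replicon.
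5. Because some circles band without S1, we will cut each candidate once, well away from its putative ends. A circle should give one full-length fragment and a linear plasmid two shorter ones, of which a single probe may detect only one. An enzyme that cuts the chromosome but spares a retained circle should leave that circle's signal in the well.
6. We will reconcile every replicon with the gel. Linear plasmids can assemble short, so unequal contig lengths will not rule out overlap.

The assay will target the validated replicon that carries the locus. Until then, we will record at least one plasmid of approximately 150 kb, possibly linear, with a co-migrating plasmid not excluded.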